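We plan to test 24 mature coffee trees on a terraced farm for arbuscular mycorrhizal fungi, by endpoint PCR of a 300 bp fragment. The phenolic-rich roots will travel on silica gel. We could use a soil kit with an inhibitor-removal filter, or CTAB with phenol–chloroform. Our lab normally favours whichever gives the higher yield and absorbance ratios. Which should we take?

Your lab's habit eliminates an option on an indirect score, before it has tried the real task. Such scores describe typical successes, so they tend to reject the unusual ones. In metabolite mass spectrometry, for instance, an intensity cutoff can delete faint but authentic ions that are needed to work out a compound's mass.

Your faint ions would be extracts whose contaminants absorb ultraviolet light but leave polymerase working. Rejecting them could steer you towards a method that makes colonised trees look negative.

Take the kit. The evidence is slim, but its coffee-root extracts can amplify with A260/280 about 1.1 and A260/230 about 0.3. CTAB can give higher readings, slightly better ratios and no band, for reasons that are unresolved. Extract 250 mg, dilute to a nominal 20 ng/µL, and use 2 µL per 25 µL reaction with primers AMV4.5NF and AMDGR. Keep every prep that gives the expected band alongside a blank no-template control.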